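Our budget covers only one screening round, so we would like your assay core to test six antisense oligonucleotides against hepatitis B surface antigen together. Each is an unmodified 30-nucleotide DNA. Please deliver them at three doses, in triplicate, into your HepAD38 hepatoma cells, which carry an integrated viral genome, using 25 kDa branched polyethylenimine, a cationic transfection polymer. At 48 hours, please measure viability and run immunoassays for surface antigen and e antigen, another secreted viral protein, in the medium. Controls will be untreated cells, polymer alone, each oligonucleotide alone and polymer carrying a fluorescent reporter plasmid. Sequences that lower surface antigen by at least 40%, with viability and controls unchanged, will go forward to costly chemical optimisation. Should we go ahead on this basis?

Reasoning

Your test wells will contain particles made of polyethylenimine and short single-stranded DNA, and none of your controls contains that combination. Naked unmodified oligonucleotides enter cells poorly and are quickly degraded, so they say little about what DNA does once delivered. Free polymer differs from loaded polymer in charge and uptake. The reporter plasmid comes closest, but a large double-stranded circle packs and releases differently from thousands of short strands.

That gap matters because the complexes could lower surface antigen regardless of sequence, by triggering innate DNA sensing or disturbing the membrane traffic on which its secretion depends. You could then see a dose-dependent fall of 40% with every control unchanged, and triplicates would simply reproduce it. Comparing the six might help if some did nothing, but similar reductions would leave you unable to distinguish six good sequences from one shared artefact.

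Viability testing deals adequately with cell death, although living cells can still secrete less. Nor can e antigen settle specificity. It leaves the cell as a soluble protein, while surface antigen is exported as lipid-containing particles, so a nonspecific effect could spare it. Conversely, its transcript also contains the surface antigen region, so true antisense activity could lower both.

Degradation of unmodified DNA concerns me less. The polymer gives some protection, and although a short lifetime could weaken knockdown, it would not by itself send a false hit into optimisation.

I would not spend your only round on the current design. I cannot say that the artefact will occur, but I am quite sure you could not recognise it. Add scrambled 30-nucleotide controls, matched to the candidates in base composition and lacking viral complementarity, delivered at the same doses and polymer ratio on the same plates. Then advance only sequences that lower surface antigen by 40% against those complexes, with viability preserved.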